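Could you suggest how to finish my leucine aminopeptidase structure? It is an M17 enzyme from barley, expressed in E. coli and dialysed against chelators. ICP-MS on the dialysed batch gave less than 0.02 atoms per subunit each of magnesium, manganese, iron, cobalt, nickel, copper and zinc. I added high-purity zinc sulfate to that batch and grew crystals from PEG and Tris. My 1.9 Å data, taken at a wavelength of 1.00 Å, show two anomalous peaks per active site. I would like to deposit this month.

You can build both ions as zinc. The worry with this family arises when metal from the expression host stays bound through chelation, since manganese can pass for zinc in refinement and in an anomalous map at your wavelength. That calls for fluorescence and measurements across the zinc edge. Your elemental analysis, however, shows that this very batch was empty before you supplied zinc, so there was nothing to carry over.

I would proceed in the ordinary way.

1. Place a zinc ion on each anomalous peak, then build the coordinating side chains and any bridging water that the density supports.
2. Refine with zinc scattering factors for 1.00 Å and Zn–O targets of about 2.0–2.1 Å.
3. Compare each ion's B-factor with those of its ligands. If one is high, refine the two occupancies independently, as the sites may have filled unequally.
4. Confirm that the difference map is flat around both ions.

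Include the ICP-MS result and the reconstitution conditions in your methods, and deposit with the dataset you have.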